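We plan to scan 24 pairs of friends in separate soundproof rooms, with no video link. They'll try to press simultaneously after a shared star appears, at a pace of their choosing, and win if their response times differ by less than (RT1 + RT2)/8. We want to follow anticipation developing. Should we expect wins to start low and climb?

Most people would worry about covert signalling, but your separate rooms prevent it.

I'd look instead at what else moves the score, because an unrelated contribution reads as more of whatever you meant to measure. A wheat leaf's underside can register as wetter than its top, probably because structure also alters the infrared signal.

For you, that contribution is the natural similarity of quick reactions. Friends who both press as fast as possible can win without coordinating. Wins might therefore start high and stay flat, suggesting instant rapport where there is none.

I would narrow the margin smoothly at the fast end. Convert each RT, in seconds, to A = (exp(RT) − 1)/2.5 if below 1.6 s, and otherwise use A = RT. Award wins for |RT1 − RT2| < (A1 + A2)/8, which cuts the margin at 0.3 s from 75 to 35 ms. Say that fast responding makes the task harder, without giving the formula or breakpoint. The picture differs among labs, so test instructed racers against coordinating pairs first, and tighten further if they tie.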